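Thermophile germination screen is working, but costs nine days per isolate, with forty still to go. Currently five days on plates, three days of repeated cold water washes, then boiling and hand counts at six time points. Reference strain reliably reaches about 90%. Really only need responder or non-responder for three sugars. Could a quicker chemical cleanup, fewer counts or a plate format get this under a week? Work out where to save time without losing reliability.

Yes, six to seven days looks realistic. Keep the five days of sporulation and save time on washing and counting. I'd skip chemical cleanup. In Geobacillus and Parageobacillus, ethanol followed by boiling can all but abolish germination in sugars, even with washes between, creating false non-responders.

Try four or five cold water washes on harvest day, an overnight hold at 4°C, and two more next morning. Accept crops with at least 90% free, bright spores, and give dirtier ones the full wash.

Keep the boil unchanged, then count 100 to 200 spores at time zero and your usual final time. Run each sugar in duplicate, with buffer alone, a rich broth control and the reference strain. Photograph fields to score later. As starting cutoffs, call a rise of 20 percentage points over buffer positive and under 10 negative, and repeat anything between.

If you do want ethanol, use it instead of the boil, since it also activates these spores: 50% for one hour at 25°C, then four water washes. It may not suit every isolate, so retest negatives with water-washed, boiled spores.

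A 96-well OD600 assay is worthwhile if your reader holds your germination temperature, but evaporation and settling can mislead, so seal the plate and confirm negatives by microscopy.

Compare old and new methods on split crops of the reference, a weak responder and a non-responder first. If the calls differ, keep the long wash. The biggest saving comes from overlapping batches anyway: starting ten isolates twice a week finishes all forty in about three weeks.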